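Dear Tomas,

Cells in trouble may stop showing the feature we use to find them, which leaves us describing the ones that are coping.

Immunologists meet this after vaccinating against a self antigen. Probes that attach to T cell receptors can detect fewer specific cells in a tumour than a cytokine test does, probably because the impaired cells' receptors are too scarce or weak. Taking the probe count as the total flatters the population's function.

Virologists meet it with a fluorescent reporter virus that fuses and kills cells. The dying cells fade while some stay attached, so the furthest-gone infections register as no infection. Looking for clumps of nuclei recovers them. In both fields, a second means of detection exposes the gap.

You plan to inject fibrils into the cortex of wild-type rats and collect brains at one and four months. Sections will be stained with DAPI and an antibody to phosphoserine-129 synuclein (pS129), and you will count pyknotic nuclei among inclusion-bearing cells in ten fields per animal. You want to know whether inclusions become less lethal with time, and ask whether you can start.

Your antibody is your only means of detection, like the probe or the reporter used alone. In seeded synuclein-GFP mice, a small subset of inclusions lacks pS129, for unknown reasons, and often accompanies pyknotic nuclei. I suspect that you would understate death too, though that needs testing in rats.

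In those mice, the remedy is to define inclusions by GFP morphology and score pS129 afterwards. You have no tag, so first pilot a phosphorylation-independent synuclein antibody, with thresholds from unseeded rats. Call compact inclusions in that channel, then read pS129 and pyknosis. If the problem applies, the pS129-negative group should be disproportionately pyknotic.

Add GFAP and NeuN on neighbouring sections as well. In the mice, astrocytes can hold most late inclusions and survive much longer than affected neurons, which could mimic declining lethality. Compare your two times within each cell type.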